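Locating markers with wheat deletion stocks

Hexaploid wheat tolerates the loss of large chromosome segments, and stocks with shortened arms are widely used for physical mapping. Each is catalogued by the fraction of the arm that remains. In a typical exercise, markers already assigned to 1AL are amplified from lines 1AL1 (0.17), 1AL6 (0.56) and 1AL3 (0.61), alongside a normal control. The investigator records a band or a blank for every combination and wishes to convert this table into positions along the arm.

Such a table arises from two different measurements. The breakpoint comes from viewing a shortened chromosome, while the band comes from amplifying DNA from the entire genome. Reading a band as proximal works only if the missing segment has really left the genome. Line 1AL6 is an exception, because it retains some markers that 1AL3 lacks. Replication merely reproduces those bands.

Before assigning positions, arrange the columns by breakpoint and include several known distal markers from different parts of the arm. Losses should be nested, meaning that a blank in one line recurs in every line with a shorter arm. When one stock repeatedly breaks the pattern for several markers, set its breakpoint aside and consult its records for further aberrations. Evidence on 1AL6 is limited, so this inspection also shows how a particular seed lot behaves.

For 1AL, take the bins from 1AL1 and 1AL3. Two bands mean centromere–0.17, a band in 1AL3 only means 0.17–0.61, and two blanks mean 0.61–1.00, regardless of 1AL6. Finally, check for broad agreement with a linkage map or syntenic gene order.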